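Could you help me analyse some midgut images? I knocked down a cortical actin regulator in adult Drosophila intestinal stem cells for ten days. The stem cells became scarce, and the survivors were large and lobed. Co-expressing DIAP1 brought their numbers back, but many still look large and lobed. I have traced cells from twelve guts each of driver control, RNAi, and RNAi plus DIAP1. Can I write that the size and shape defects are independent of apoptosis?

The outlines in your rescued flies reflect both the RNAi and DIAP1, which can enlarge these stem cells by itself, even without changing their number. Larger cells also tend to be more convoluted in any genotype. DIAP1 could therefore produce large, lobed cells even if it had fully rescued your defect.

1. Add flies expressing DIAP1 alone. This matters most, because your three groups cannot settle the question. Image all four genotypes at the same age, and confirm that DIAP1 again reduces stem cell loss.
2. Record each cell's area, aspect ratio (major/minor axis) and form factor (4π × area/perimeter²). Both lobes and elongation lower form factor, so use aspect ratio to help distinguish them.
3. Examine the area distributions first. Only enlargement beyond DIAP1 alone supports an apoptosis-independent size effect. If both DIAP1 groups are equally enlarged, the result is inconclusive.
4. Plot form factor against area, and calculate a Spearman correlation for each genotype.
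5. If they are related, choose an area range that all genotypes share. Check that sizes within it are similar, and report cell counts, since large control cells may be scarce. Subtracting the DIAP1-only mean is unreliable because knockdown may steepen the relationship.
6. In that range, run Mann–Whitney tests on gut medians. Compare RNAi plus DIAP1 with DIAP1 alone for persistence, and with RNAi alone for rescue.
7. Repeat with other cutoffs. Show unadjusted results too, as enlargement may be a real part of your phenotype.

If size-matched RNAi cells are similarly lobed with and without DIAP1, and more lobed than DIAP1-only cells, you can write that apoptosis is probably not the main cause of the shape defect. Other forms of cell death remain possible. Evidence for enlargement by DIAP1 is limited and its cause is unknown, so let your new control show how much occurs.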